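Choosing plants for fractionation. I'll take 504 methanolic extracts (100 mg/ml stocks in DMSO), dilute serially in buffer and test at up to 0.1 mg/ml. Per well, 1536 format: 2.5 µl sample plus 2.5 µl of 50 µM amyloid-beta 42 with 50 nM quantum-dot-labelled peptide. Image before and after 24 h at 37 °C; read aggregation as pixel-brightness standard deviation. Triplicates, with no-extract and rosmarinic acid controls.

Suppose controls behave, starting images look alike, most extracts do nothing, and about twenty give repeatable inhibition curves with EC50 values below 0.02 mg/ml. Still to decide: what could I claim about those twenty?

Let's follow the peptide into the well. After mixing, we have 25 µM amyloid-beta with one labelled molecule per thousand. Over hours it assembles, gathering quantum dots into patches that raise the brightness standard deviation.

It also meets DMSO, which can alter aggregation at percent levels. But going from 100 to 0.1 mg/ml leaves only 0.1% from the extract, and below 0.02% at these EC50 values. The inactive extracts carry the same amounts, so we can dismiss that explanation.

During the day at 37 °C, our five-microlitre drop could evaporate and concentrate the peptide, so we keep it sealed. Serious drying would also disturb controls and neighbouring wells, and would hardly give repeatable dilution curves for twenty particular extracts.

Finally, the label meets plant pigments that could absorb or quench its light, lowering the standard deviation without stopping aggregation. That would require substantial dimming, and our similar starting images argue against it. Slow quenching remains possible but less likely, and we can check mean brightness in the existing final images, where true inhibition leaves an evenly bright field.

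We can claim that about twenty extracts, roughly 4% of the collection, reproducibly inhibit visible amyloid-beta 42 aggregation in this assay, with EC50 values below 20 µg/ml. They are sound candidates for activity-guided fractionation. We have not yet identified the active compounds or mechanism, or shown that they prevent small soluble oligomers or protect cells. Electron microscopy with unlabelled peptide would be a useful next step for the leading extracts.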